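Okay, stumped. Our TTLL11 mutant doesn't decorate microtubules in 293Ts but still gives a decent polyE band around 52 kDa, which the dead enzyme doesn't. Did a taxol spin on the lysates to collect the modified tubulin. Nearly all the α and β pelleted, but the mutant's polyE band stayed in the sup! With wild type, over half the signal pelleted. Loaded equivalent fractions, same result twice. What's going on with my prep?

Your prep is probably fine. In 293Ts, TTLL11 also glutamylates an unidentified protein running between α- and β-tubulin, even when microtubule binding is impaired. Since the tubulin pelleted, that's likely your band. Less likely, it's a small tubulin pool that can't polymerise.

- Rerun your fractions on a 10% gel (74:1 acrylamide:bis, pH 9, Sigma L5750 SDS). Probe for polyE, α and β on the same membrane, since the middle band is easily mistaken for β. Exclude it when quantifying tubulin glutamylation.
- If unclear, immunoprecipitate α/β-tubulin from the sup and blot bound and unbound fractions for polyE and tubulin. Signal remaining after tubulin depletion points to another substrate.
- To identify it, immunoprecipitate candidates NAP1L1 and NAP1L4 and probe for polyE. If negative, send a polyE pulldown for mass spectrometry, with the dead enzyme as control.
- If the signal follows tubulin, add taxol and unmodified carrier tubulin to test whether it can coassemble.

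Keep the wild-type sup too, as it probably contains the same substrate.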